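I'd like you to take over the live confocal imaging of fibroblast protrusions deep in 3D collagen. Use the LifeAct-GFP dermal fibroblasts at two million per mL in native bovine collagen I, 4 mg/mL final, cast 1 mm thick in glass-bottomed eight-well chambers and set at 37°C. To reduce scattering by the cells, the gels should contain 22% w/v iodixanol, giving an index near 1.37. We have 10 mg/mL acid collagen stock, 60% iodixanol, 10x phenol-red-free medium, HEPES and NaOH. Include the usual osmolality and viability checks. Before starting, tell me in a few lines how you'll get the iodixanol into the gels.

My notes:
Mixing it straight in would fit. Each millilitre takes 400 µL collagen, 367 µL iodixanol and 100 µL of 10x medium, leaving 133 µL for HEPES, NaOH and cells. But iodixanol is a density gradient medium, and at 22% the mixture would be about 1.12 g/mL, against roughly 1.05 for fibroblasts. Until the collagen sets, the cells would float.

Would they move enough to matter? For a cell 16 µm across, in a solution I guess to be ten to fifty times as viscous as water, Stokes' law gives about 10 to 60 µm per minute. Ten minutes of setting could mean 100 to 600 µm in a 1 mm gel. That risks emptying the region my objective reaches and crowding cells near the top, while viability and osmolality look fine.

Adding it after setting avoids this, and lets the fibrils assemble normally. Iodixanol is only about 1.5 kDa, tiny beside collagen pores, so it should cross a millimetre in an hour or two. By the same token it would leak into a plain overlay, so the imaging medium must contain it too.

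The stock also contributes its own osmoles and displaces water, so full-strength salts would run hypertonic. The requested osmolality check will tell me how far to trim the 10x medium, which is easier in a bath than in neutralised collagen.

I'm confident flotation is a real risk, though unsure of its exact size, so my reply is this. I'll cast the cells in ordinary 4 mg/mL collagen, set it fully at 37°C, then diffuse iodixanol in with three gentle, two-hour changes of four gel volumes of isotonic 22% medium, reaching nearly 22%. I'll image in that medium, with the usual checks. As one precaution, I'll confirm on the first chamber that the gels stay attached under the denser liquid.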